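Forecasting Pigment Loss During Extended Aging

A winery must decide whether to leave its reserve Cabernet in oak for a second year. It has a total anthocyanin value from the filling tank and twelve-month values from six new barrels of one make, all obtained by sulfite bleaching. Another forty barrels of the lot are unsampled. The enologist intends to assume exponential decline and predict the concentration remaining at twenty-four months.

The forecast is A24 = A12²/A0, where each A is the concentration at that month. Squaring roughly doubles small relative errors in the twelve-month mean, so establish its precision first.

Six barrels may seem generous, since phenols and color intensity have coefficients of variation (CVs) near 3%. Bleaching estimates of anthocyanins, however, can have CVs of 30–50%, because subtracting resistant color leaves little once half the pigment has polymerized.

Compute the CV from individual barrel means, obtain the 95% margin as t × CV/√n with n − 1 degrees of freedom, and put both limits through the forecast. At 37%, six barrels give ±39%, so the prediction spans about 0.4 to 1.9 times its central value, even if the decay model is correct. Narrowing the mean to ±15% takes about 26 barrels.

Before sampling so many, try HPLC or the pH-differential assay on the same six samples. Their CVs may be only 3–10%, though this advantage is unexplained and weakly established. Switching also requires a baseline by the new assay. Act only when both forecast limits favor the same decision.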